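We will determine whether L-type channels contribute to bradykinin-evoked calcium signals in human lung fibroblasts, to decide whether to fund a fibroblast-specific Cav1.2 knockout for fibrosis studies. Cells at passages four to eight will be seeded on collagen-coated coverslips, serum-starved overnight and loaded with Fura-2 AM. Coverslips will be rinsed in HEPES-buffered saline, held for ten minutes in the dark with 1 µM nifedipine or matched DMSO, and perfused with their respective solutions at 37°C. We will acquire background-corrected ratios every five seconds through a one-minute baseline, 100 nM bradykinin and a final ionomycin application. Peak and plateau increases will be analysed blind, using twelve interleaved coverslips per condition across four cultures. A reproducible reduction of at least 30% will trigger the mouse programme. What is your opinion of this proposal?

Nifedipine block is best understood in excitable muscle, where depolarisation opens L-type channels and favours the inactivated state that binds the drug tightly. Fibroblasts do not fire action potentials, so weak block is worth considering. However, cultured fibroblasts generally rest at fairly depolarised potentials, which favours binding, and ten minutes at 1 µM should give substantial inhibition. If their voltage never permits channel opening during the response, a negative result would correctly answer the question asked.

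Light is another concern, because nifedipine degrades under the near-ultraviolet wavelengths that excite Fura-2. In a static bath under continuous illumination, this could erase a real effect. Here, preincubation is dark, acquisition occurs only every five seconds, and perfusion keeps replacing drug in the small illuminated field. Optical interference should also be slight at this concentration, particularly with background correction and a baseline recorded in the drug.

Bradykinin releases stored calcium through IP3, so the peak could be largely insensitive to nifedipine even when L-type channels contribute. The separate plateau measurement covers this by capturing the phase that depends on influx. Both measurements, however, are increases over a baseline taken in the drug. Is nifedipine silent by itself in these cells? The design cannot say, because the first ten minutes of exposure go unrecorded. Logic exposes that gap, but only experimental evidence, so far limited, tells us what can fill it: at 1 µM, nifedipine can raise cytosolic calcium in human lung fibroblasts. How widely this occurs, and why, remains uncertain. By lifting the baseline or depleting stores, it could produce a 30% reduction in all four cultures, which DMSO and ionomycin would not distinguish from block.

The smallest check needs one nifedipine and one DMSO coverslip from each culture. Record two minutes without drug, then image throughout a ten-minute wash-in of 1 µM nifedipine or vehicle, comparing each cell with its own pre-drug ratio. Flat traces would make the planned comparison interpretable. A sustained rise beyond vehicle would mean that the planned baseline is already a drug response. A transient would also disqualify the test, because stores may remain altered after the ratio recovers.

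Those eight coverslips should be run first. If calcium rises, funding should instead require calcium entry evoked by 50 mM KCl, replacing equimolar NaCl, and a structurally unrelated blocker that is silent alone and reduces both that entry and the bradykinin response.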